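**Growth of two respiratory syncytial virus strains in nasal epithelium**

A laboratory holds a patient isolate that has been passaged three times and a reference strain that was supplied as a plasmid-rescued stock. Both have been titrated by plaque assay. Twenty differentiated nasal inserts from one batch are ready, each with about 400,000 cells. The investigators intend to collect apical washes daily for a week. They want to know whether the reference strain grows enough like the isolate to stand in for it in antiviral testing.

Compare the strains at several doses, anchored at a multiplicity of infection (MOI) of 0.001. The customary single MOI of 0.01 is not reliably low enough to remove stock effects. Passaged stocks can accumulate defective interfering particles, which plaque assays miss. These compete with intact virus and can induce interferon, so an isolate may look inferior at 0.01 and 0.1 yet keep pace at 0.001.

1. Assign at least three inserts per strain to each of MOI 0.001, 0.01 and 0.1. Declare 0.001 the primary comparison in advance. If inserts run short, omit the middle dose.
2. Count the cells on a spare insert and multiply by the MOI. For 400,000 cells, the inocula are 400, 4,000 and 40,000 infectious units.
3. Verify that every lowest-dose insert becomes infected. Otherwise, raise that dose about threefold for both strains.
4. Test log titers for a strain-by-dose interaction, treating washes from one insert as repeated measures.
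5. Overlay each strain's curves. A larger inoculum should peak earlier, so be suspicious if it peaks lower.

A deficit confined to the higher doses, with flattened curves, is a probable stock artifact. A gap present at every dose before the plateau supports a strain difference. A gap found only at 0.001 may reflect a real difference in spread that larger inocula conceal.

When interference seems likely, compare genome-to-infectivity ratios or assay defective genomes. Then repeat 0.001 and 0.1 with an independent stock of the affected strain, such as a plaque-purified one. A deficit that vanishes probably belonged to the first stock.

The evidence for these particular doses is thin, and the role of defective particles was inferred. Treat 0.001 as a starting point for your own series to verify. Single-cycle experiments require a high MOI and must depend on direct stock checks.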